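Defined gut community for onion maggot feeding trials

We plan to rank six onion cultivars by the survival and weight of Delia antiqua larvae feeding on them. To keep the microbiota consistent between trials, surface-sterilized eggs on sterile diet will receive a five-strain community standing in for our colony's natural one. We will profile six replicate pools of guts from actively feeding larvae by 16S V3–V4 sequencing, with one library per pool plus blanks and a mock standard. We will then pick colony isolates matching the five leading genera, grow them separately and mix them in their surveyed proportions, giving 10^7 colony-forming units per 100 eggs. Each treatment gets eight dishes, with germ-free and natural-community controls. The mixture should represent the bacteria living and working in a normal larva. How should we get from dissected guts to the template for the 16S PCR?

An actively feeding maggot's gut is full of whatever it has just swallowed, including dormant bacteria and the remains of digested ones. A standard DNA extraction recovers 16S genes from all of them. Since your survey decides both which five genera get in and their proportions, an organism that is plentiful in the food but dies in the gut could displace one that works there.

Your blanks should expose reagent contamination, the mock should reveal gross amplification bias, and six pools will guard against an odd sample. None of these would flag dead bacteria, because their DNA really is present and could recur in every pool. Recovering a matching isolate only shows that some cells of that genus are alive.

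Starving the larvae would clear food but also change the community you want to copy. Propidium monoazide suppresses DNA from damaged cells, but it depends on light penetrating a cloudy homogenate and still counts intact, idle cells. That leaves reverse-transcribed RNA, but would a share of ribosomes be the right number to pipette? Suppose two genera are equally numerous and one carries ten times as many ribosomes per cell. RNA would report about 91 percent against 9, and mixing colony-forming units in that ratio would create a community the larva never had. The favoured strain might crowd out useful partners or burden the host, and your cultivar ranking would inherit the effect. DNA has its own errors from dead cells and gene copy number, but I would accept those because it should usually stay closer to cell numbers.

With one library per pool, I would therefore bead-beat the whole guts, purify total DNA with a kit that removes PCR inhibitors, and use that as the template. The size of either bias may differ from one colony or laboratory to another, so first compare the resulting mixture with your two controls. Larvae should survive and grow as they do with the natural community, and survival below the germ-free level would mean the mixture is doing harm.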